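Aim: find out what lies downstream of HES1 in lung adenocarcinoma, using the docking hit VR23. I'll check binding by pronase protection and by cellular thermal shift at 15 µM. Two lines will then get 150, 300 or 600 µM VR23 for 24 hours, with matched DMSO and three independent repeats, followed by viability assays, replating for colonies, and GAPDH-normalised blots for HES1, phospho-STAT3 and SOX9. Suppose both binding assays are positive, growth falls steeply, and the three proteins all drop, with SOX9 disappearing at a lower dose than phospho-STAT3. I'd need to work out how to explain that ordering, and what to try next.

The doses stand out. Binding is tested at 15 µM, but every functional result comes from 10 to 40 times that concentration. VR23 is also already known as a proteasome inhibitor, active in cells at roughly low micromolar levels or below. At 150–600 µM for a day, I should expect severe proteotoxic stress, and possibly precipitation.

Could the results still mainly reflect HES1? That would require the cells to escape general damage at these doses, and nothing in the design establishes that. Stressed cells shut down translation, activate caspases and stop forming colonies, with or without HES1. Proteasome inhibition alone should stabilise a short-lived protein like HES1, so its fall would fit failing synthesis or cell death. GAPDH is abundant and long-lived, so it can look steady while short-lived proteins and phosphorylation disappear. Matched DMSO only controls for solvent, and positive binding assays support engagement at 15 µM without showing what causes the effects at 150 µM.

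The ordering therefore needs no pathway explanation. SOX9 could vanish first because it turns over faster, or simply because its band starts nearer the detection limit. I can't conclude that it is closer to HES1 than phospho-STAT3 is, or that either lies downstream.

Next I should deplete HES1 with two independent siRNAs or CRISPRi guides, rescue with a resistant construct, and measure SOX9 RNA and protein alongside total and phospho-STAT3. For VR23, I'll run roughly 0.1–20 µM over 2–8 hours, before viability falls, with a HES1 repression reporter and total-protein normalisation. Ubiquitin conjugates, phospho-eIF2α and cleaved PARP will track stress, and bortezomib will serve as a comparator. If bortezomib gives the same pattern, or VR23 acts equally in HES1-null cells, the effect is off-target.

For now, I would record the high-dose result as probable general toxicity and build the downstream map from the genetic experiments.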